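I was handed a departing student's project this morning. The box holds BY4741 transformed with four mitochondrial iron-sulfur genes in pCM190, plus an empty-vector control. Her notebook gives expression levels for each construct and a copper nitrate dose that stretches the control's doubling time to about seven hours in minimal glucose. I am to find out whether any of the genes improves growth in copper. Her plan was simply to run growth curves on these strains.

Do I need to rebuild anything? I would worry if the host had functional Hap1, as W303 does, because protection by extra ferredoxin can be invisible there and weakened alleles would be the better test. I would also worry about antioxidant deletions, which can remove protection or turn it into harm. But these are ordinary BY4741 cells, already mildly impaired through Hap1, with their defenses in place. Her plan stands. I will run three independent experiments with and without copper and compare ln(2)/doubling time against the empty vector.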